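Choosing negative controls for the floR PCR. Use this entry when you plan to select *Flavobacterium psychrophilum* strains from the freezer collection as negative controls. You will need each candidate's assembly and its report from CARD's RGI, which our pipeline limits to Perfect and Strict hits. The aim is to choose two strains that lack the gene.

1. Run a known carrier of the 413-amino-acid floR variant through our pipeline. Online RGI from 2023–2024 scores this 99%-identical protein just below its cutoff and calls it Loose, so without nudging to Strict, carriers look negative.
2. If it is missed, rerun everything with `--include_loose` to expose hits below the cutoff.
3. Inspect identity and coverage, because most Loose hits are distant. Limits of at least 80% identity and 80–120% of reference length might suit.
4. Cross-check with ResFinder, keeping imperfect matches, since it reports the variant that way.
5. Choose only strains with no convincing floR match in either tool.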